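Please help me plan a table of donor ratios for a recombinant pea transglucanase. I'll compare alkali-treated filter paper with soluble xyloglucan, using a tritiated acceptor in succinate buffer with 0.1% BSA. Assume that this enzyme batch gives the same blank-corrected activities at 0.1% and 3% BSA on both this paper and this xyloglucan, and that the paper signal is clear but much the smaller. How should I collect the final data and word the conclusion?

The detail that matters is that your batch is equally active at 0.1% and 3% BSA on the very donors you are comparing. A cellulose-to-soluble ratio can mislead when routine BSA holds cellulose activity down and leaves soluble activity largely unchanged. In that case, raising BSA to percent levels lifts the cellulose signal. Yours stays put, so carry on with 0.1%.

1. Use the same enzyme batch, paper lot and xyloglucan stock for the final measurements.

2. Prepare 20 µl reactions containing enzyme, 0.1% BSA, 0.1 M sodium succinate (pH 5.5) and a constant amount of tritiated acceptor in the range 0.4–1.0 kBq.

3. For cellulose, apply the mixture to 20 mg of the treated paper. For the soluble reaction, include xyloglucan at 0.5%. If your established donor amounts differ from these, keep your own.

4. Set up three replicates per donor, with corresponding heat-inactivated blanks. Close the tubes to prevent drying, and incubate for your usual time, typically 24 hours at 20 °C.

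5. Stop the reactions, wash away unused acceptor and count the labelled polymer by your normal procedure.

6. Subtract the appropriate mean blank, and express both activities per amount of enzyme and per hour. Divide the mean for paper by the mean for xyloglucan.

7. Give the ratio an uncertainty. For independent, reasonably precise means, its relative standard error is approximately the square root of the sum of their squared relative standard errors, with the blank's error included in each.

The table should show both activities as well as their ratio. In the footnote, give the donor amounts, the alkali treatment and the BSA concentration, and mention that 3% BSA gives the same activities.

You can then conclude that, under these assay conditions, the pea enzyme uses both donors and is considerably more active on soluble xyloglucan than on alkali-treated paper.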